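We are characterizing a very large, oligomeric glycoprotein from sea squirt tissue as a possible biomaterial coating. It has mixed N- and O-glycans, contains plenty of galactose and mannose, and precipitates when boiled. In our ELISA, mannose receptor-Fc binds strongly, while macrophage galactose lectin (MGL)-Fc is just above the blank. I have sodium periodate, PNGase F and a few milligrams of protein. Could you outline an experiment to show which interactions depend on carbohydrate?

Write a separate prediction for each receptor before treating anything, because oxidized protein cannot serve as a sugar-free blank. Periodate needs vicinal diols, and residues such as 3-substituted galactose or GalNAc have none. Your strong mannose receptor signal probably relies on exposed terminal sugars and should fall. Your weak MGL signal, on a protein full of galactose, could climb if outer damage opens access to surviving inner residues. This mechanism is unproven, and you will have to establish the direction for your material.

Then work through these steps.

1. Coat equal amounts of native, mock-treated, oxidized and PNGase F-digested protein. Use several periodate concentrations, since dose may shift the balance between exposing ligands and destroying them.

2. Since boiling precipitates your protein, try dissociating it in 130 mM glycine and 2.5 mM EDTA at pH 8.6. Heat at 60 °C for 15 minutes, cool, add PNGase F and digest for 24 hours at 37 °C. Restore calcium before the ELISA. O-glycans and N-glycans with core α1-3 fucose will stay attached, so MGL binding may not move.

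3. Carry a dissociated sample through without enzyme. Losing N-glycans can take oligomers apart, whereas periodate tends to crosslink subunits through Schiff bases, and either change could affect binding.

4. Survey the remaining sugars by probing coated protein with labeled lectins of several specificities. Oxidized protein may label poorly on its amines and fail to enter a resolving gel.

5. If MGL binding increases, run other Fc-tagged receptors on that preparation, and run MGL on an oxidized nonbinding glycoprotein. A gain restricted to particular pairs argues against general capture by aldehydes. Also reduce residual aldehydes, and confirm that EDTA and free GalNAc suppress binding to the oxidized material itself.

Describe both treatments as partial in your report. A signal that survives either one may still depend on carbohydrate.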